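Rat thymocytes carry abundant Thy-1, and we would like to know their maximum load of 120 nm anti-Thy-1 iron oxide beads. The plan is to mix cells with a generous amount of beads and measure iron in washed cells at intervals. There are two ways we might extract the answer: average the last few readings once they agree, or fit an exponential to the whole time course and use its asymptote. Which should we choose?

Neither is enough by itself, as follows from what the readings represent.

Let N cells receive a bead mass D. If M is the bead mass in their washed pellet, and M₀ is that for equally many antigen-negative cells, the specific load is L = (M − M₀)/N. The unbound fraction is about 1 − M/D.

A time course may be described by L(t) = P(1 − exp(−kt)). Late readings and the fitted asymptote both estimate P, the level at which binding stops being measurable in that tube. Capacity C is an upper limit on load, so all that follows is P ≤ C.

Equating them requires that binding stops only when cells are full. A large unbound fraction seems to guarantee this, but does not. With 150 nm beads on human T cells and monocytes, P can be a third to a half of the attainable load with about 95% of beads free, and it rises with dose. Perhaps few beads bind well, or perhaps crowding slows binding drastically. For rat thymocytes the shortfall is a risk that needs testing.

The test needs no mechanism. A full cell cannot gain beads, so any specific gain after adding more proves that P was below C.

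1. As a starting recipe, incubate 10^6 cells with 16 µg of beads in 100 µL of PBS with 5% BSA for 30 minutes at 4 °C, mixing every 10 minutes. Include a 32 µg tube.
2. Pellet the 16 µg tubes, resuspend and repeat with 48 µg, then with 16 µg per round.
3. After each round, wash a parallel sample and calculate L, using controls taken through equally many rounds, since M₀ grows too.
4. Calculate the gain, L(n) − L(n−1), and compare it with replicate scatter.

Rounds add both beads and time, so a gain does not prove them superior to one incubation matched for both.

If neither fresh beads nor the doubled dose adds anything, accept P by either calculation. Otherwise, continue until the gain vanishes and report that final load.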